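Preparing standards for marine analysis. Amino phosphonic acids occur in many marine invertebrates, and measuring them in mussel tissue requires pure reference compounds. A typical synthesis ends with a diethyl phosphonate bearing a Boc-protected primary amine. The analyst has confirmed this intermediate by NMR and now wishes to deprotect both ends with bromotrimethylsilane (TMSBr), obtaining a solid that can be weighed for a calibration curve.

Calibration data inherit whatever forms during deprotection. Here, liberated ethyl bromide can ethylate the amine, even at room temperature without base, so the weighed solid overstates the standard present. To prevent this, slurry the precursor in dry acetonitrile under nitrogen with both 3-mercaptopropyl silica and triethylamine, supplying three to four equivalents each of thiol and base. Add eight equivalents of TMSBr at 0 °C, then warm to room temperature. Once cleavage finishes, filter, concentrate, treat with aqueous methanol and desalt. Support comes from one compound family, so examine a small batch for N-ethylation by NMR.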